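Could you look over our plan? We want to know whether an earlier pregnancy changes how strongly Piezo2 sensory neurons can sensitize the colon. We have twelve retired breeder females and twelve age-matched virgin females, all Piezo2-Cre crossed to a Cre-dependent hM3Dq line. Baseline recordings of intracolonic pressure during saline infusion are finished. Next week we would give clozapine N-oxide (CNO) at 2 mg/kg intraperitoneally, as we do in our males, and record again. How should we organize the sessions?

Please do not dose these females. In this cross, the 1–3 mg/kg that males tolerate kills females, possibly by activating lung afferents. Even doses above roughly 0.01 mg/kg cause prolonged labored breathing, and intrathecal delivery causes dyspnea too. No safe, effective dose is established, and testing males or Cre-negative females cannot supply one. You need new animals with the receptor confined to colonic afferents.

1. Obtain previously pregnant and virgin Piezo2-Cre females without the hM3Dq allele, plus males as positive controls. Injecting virus into your present mice would leave the danger intact.
2. Dilute about 5 µL of retrograde AAV carrying hSyn-DIO-hM3Dq-mCherry into 20 µL of saline, adjusting the amount through pilot labeling.
3. Under anesthesia, inject the colonic muscle wall at four sites along a 1 cm segment about 3 cm from the anus. Avoid vessels and the lumen.
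4. Wait two months, then take fresh baselines.
5. Give 2 mg/kg CNO intraperitoneally. Breathing should be spared, but watch the first females closely.
6. Record again within one to two hours. That timing is borrowed from transgenic males, so check it with a short time course.
7. Verify mCherry in the T13–L2 and L6 ganglia and its absence from L4. Inspect vagal and upper thoracic ganglia as well.
8. Analyze each sex separately, test the sex-by-treatment interaction, and compare the CNO response between your female groups.

Expect sensitization in males, but possibly none in females. If males respond and female labeling is good, a flat result may be biological and does not by itself warrant more CNO. This advice rests on limited work from one laboratory, so modest female effects remain possible, and you will have to establish any influence of pregnancy yourself. To ask whether the channel supports baseline sensitivity in these females, consider deleting Piezo2 with Nav1.8-Cre.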